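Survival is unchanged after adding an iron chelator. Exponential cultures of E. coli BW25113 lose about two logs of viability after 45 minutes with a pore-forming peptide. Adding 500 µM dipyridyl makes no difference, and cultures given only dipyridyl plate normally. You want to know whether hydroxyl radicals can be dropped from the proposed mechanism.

Treat the result as inconclusive. Dipyridyl that is harmless alone can increase radical signal, DNA breaks and death alongside a membrane-active agent, potentially masking protection. Reports are mixed, so check your peptide.

Test peptide and solvent with 0, 250 and 500 µM dipyridyl in three independent cultures. Count colonies and measure hydroxyphenyl fluorescein fluorescence by flow cytometry, including no-dye controls. If co-treated cells return to baseline fluorescence yet still die, radicals are probably unnecessary. Persistent or rising fluorescence leaves the question open. Cross-check anaerobically without chelator, where undiminished killing shows that reactive oxygen is not required.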